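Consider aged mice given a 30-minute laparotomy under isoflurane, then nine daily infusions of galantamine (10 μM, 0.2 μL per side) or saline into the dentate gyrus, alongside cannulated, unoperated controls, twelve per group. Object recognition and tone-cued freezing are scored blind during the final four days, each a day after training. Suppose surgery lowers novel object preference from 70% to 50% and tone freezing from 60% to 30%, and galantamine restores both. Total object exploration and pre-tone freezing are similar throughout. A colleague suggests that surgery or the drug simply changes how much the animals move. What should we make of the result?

The obvious reading is that surgery impairs memory and galantamine restores it. For movement to explain this instead, we would need operated mice to be restless enough to freeze half as much, or too sluggish to inspect the objects properly. We would then expect less freezing before the tone, or less total exploration, yet both are similar across groups. Preference is also a ratio, so moving less should affect both objects alike, and postoperative sluggishness would raise freezing, whereas we see it fall. We can therefore keep the memory interpretation: surgery impairs object recognition and tone-cued fear memory, and galantamine infused into the dentate gyrus restores both.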